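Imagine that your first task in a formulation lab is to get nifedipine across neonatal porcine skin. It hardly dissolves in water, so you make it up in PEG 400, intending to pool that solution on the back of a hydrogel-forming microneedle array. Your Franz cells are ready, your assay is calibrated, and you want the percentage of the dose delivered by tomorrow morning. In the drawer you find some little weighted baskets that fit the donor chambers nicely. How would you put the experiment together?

Leave the baskets in the drawer, and ask where the hydrogel gets its water. In buffer it can swell to many times its dry mass, but in PEG 400 it hardly changes. The skin is its water supply. A basket lets the solution through, but it can also let the needles lift out while they are still dry, and then that cell delivers nothing. What you want is a rigid grid, locked in by the same clamp that holds the cell together.

Start with skin about 350 µm thick, and attach it under a steel spacer ring 0.5 mm thick. That ring will surround the array and give it somewhere to swell. Put the skin on dental wax and push the needles in for 30 seconds, using a flat plunger if your thumb won't fit.

Now comes the part that matters most. Lay the grid across both spacer and array. A steel disc 28 mm wide and 0.5 mm thick will do, with roughly 60 mm² of central openings, whether round or cross-shaped. Set the donor on it and clamp everything to the receiver. Then add about 1 mL of solution, seal the top and, for nifedipine, keep out the light.

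Your receiver needs enough co-solvent for sink conditions, perhaps 5–30%, chosen from measured solubility. Draw a sample by 15 minutes, since there may be almost no lag. Some liquid will touch bare skin, so measure that contribution in cells without needles.

Tomorrow, inspect every cell. You should find swollen needles still in place, and methylene blue should show every hole. Dry needles, a dent and an empty receiver mean the array came out. This design rests on little data and a single hydrogel, so try the spacer with your own backing first.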